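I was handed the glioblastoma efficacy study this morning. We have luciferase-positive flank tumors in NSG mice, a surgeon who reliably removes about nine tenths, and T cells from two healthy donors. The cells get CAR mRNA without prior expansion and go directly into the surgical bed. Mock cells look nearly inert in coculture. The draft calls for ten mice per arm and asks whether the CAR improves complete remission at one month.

I need to think about the mock arm first. In this setting, unexpanded cells can clear roughly 80–100% of tumors without a CAR, perhaps through alloreactivity or sheer local numbers. If I assume 85%, even a CAR rate of 95% would take about 140 mice per arm to detect. Ten will not do.

Timing gives me a better comparison. The CAR should act during days 2–8, and mock regression should start around the end of that period. I will image after surgery and every second day through day 8, making the change in log signal against same-donor mock cells primary. Remission becomes secondary.

I will also propose five days of expansion, which should reduce background remission and graft-versus-host disease. A postoperative signal cutoff will keep remnants comparable. I want saline and irrelevant-CAR arms too, and our product must beat both T cell controls early.

The mock estimate is shaky, and the window is established only for two doses of expanded cells. I will pilot both donors for variability, CAR duration and mock onset before fixing it.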